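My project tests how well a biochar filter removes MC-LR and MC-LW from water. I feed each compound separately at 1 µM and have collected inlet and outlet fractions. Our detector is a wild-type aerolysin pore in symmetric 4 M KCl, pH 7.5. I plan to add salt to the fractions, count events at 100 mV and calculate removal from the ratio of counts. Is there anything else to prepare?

Each count arises when a molecule enters the pore and interrupts the current, which must recover before another can be counted. Aerolysin collects microcystins efficiently and holds on to them, so your 1 µM inlet is likely to cause two-level, lingering blocks. It could even count more slowly than the outlet.

Dilute the MC-LR inlet twentyfold to 50 nM and the MC-LW inlet at least fortyfold to 25 nM or below. Begin with the same dilutions for outlets. Filter at 0.2 µm, adjust to 4 M KCl and pH 7.5, and use 160 mV so that MC-LW clears.

These targets are approximate, so dilute again wherever traces step or stick. Record clean, quiet outlets longer, or dilute them less.

Collect over 500 events across at least three pores, and fit inter-event times exponentially. Convert frequencies using blanks and matched calibrations for each congener, then correct for dilution. Percent removal is 100 × (1 − outlet concentration/inlet concentration). Performance in biochar effluent is uncertain, so check recovery of a small spike.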